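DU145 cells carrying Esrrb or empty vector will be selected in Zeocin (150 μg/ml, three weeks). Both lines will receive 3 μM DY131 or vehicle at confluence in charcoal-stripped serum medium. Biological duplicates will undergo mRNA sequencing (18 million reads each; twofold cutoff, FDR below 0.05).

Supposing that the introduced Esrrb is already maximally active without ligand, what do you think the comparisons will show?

Esrrb cells should differ from vector cells even with vehicle, while DY131 should change few or no genes through the introduced receptor. The Esrrb signature should therefore look much the same with or without the drug.

An agonist cannot further activate a receptor that is already maximally active, and charcoal stripping will not remove activity that needs no ligand. DY131 could act on endogenous ERRγ or other targets, but such changes should also appear in the treated vector cells. Zeocin selection and confluence are shared by both lines. Duplicates at this depth will miss some weakly expressed targets, but should reveal the large, consistent effects of Esrrb.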